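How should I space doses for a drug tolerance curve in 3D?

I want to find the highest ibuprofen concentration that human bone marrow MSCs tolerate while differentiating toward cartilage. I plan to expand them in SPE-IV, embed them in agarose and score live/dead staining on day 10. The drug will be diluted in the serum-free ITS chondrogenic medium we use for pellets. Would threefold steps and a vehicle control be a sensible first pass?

Borrowing the pellet medium is the natural choice, but it fails to keep SPE-IV-expanded marrow MSCs alive in agarose. Even your vehicle gels would lose cells, confounding the whole curve. Checking the medium on chondrocytes could mislead you, since they appear to survive those conditions.

Supplement the chondrogenic medium with 5% SPE-IV, beginning at embedding and continuing at every feed. That gives good viability at day 10, and the cells can still differentiate. Threefold steps are fine for finding the range. Make every dilution, and the vehicle control, in the supplemented medium.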